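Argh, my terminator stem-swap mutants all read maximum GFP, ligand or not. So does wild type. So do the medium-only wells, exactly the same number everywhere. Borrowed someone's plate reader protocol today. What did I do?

You almost certainly saturated the detector, most likely because the borrowed protocol has a fixed gain set for much dimmer samples. An identical maximum even in medium alone is the reader's ceiling, so this says nothing about your mutants yet.

Save your own copy of the protocol and lower the gain until your brightest well reads about 70% of maximum, or run automatic gain on that well. Check that it is in fluorescence mode with excitation near 485 nm and emission near 520 nm. Keep the bandwidths around 20 nm or less, because overlapping bands let excitation light flood the detector. Use a black plate, with a clear bottom if you also read OD, since white plates give much higher signals.

Test one blank and one bright well. If they separate when you lower the gain, you've fixed it. If both stay pinned at low gain, check which filters are actually installed and try an empty well. If that also reads maximum, go back to a protocol that has worked or ask whoever looks after the instrument.

The saturated numbers can't be rescued, but you can reread the same plate if you still have it. GFP usually keeps well overnight, sealed in the fridge, so resuspend the cells and take a fresh OD too. Use one fixed gain for every plate you want to compare.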